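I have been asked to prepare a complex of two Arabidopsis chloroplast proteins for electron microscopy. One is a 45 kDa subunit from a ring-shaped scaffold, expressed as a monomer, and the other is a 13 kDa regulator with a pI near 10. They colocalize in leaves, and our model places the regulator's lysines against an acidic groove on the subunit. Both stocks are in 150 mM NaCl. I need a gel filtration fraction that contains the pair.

This contact looks electrostatic, and the monomer lacks the ring's avidity. Salt will screen the attraction while the column dilutes and separates the partners. Even 50 mM NaCl could be tenfold too much, since such a complex can hold at 5 mM and mostly separate at 10 mM. Those numbers rest on little evidence, so I will find my own limit by stepping upward later.

First I will dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, which will also be my running buffer. I will mix in a twofold molar excess of regulator, wait five minutes on ice and look for precipitate. If either protein aggregates without salt, this route is closed.

Free regulator may stick to the resin, which I can accept. Its disappearance proves nothing, so I need co-elution on SDS-PAGE, compared with each protein alone. A high-salt wash and thorough re-equilibration will reset the column.

Because low salt also invites nonspecific binding, I will request native mass spectrometry in 5 mM ammonium acetate before making grids.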